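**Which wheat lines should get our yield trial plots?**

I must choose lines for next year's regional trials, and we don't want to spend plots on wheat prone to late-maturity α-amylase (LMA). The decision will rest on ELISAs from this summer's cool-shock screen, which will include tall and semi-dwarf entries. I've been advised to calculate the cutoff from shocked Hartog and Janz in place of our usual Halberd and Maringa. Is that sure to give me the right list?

It is the right thing to try if your usual standards rise, but it doesn't guarantee the right list. Its support is practical experience that Hartog and Janz normally stay low when shocked.

With no change or check, you risk giving plots to susceptible wheat. Halberd and Maringa, like Chinese Spring, can become positive after a summer shock and carry the cutoff upward. Summer testing can also increase LMA and rearrange the ranking seen in winter. Those effects are established at one glasshouse site. The picture differs from lab to lab, so let your own controls decide.

For each run, raise roughly four pots apiece of Halberd, Maringa, Hartog, Janz and a susceptible semi-dwarf. Give half their tillers the same shock as the candidates, keep the remainder unshocked and assay both sets. Then work through the readings in this order.

1. If Halberd or Maringa is high without a shock, pause selection and examine sprouting, other stress and assay background.

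2. If the standards and the susceptible all remain low after shock, run the screen again.

3. If the susceptible is high and the tall standards remain low, keep your existing cutoff.

4. If the tall standards clearly increase, take them out. Switch to shocked Hartog and Janz only if both are near their unshocked levels and the shocked susceptible is high. In that case, yes, the switch removes the inflation contributed by the tall standards.

The lower cutoff may cost you good tall lines, so give tall failures an unshocked retest, in which susceptible ones will still express LMA. Experience also shows summer screens to be poor guides to the field, so plan to assay grain from the trial plots.

Advance the lines that pass, add the tall lines cleared on retesting, and favor resistant 7B alleles when plots are scarce, since their carriers still have the lowest average LMA.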